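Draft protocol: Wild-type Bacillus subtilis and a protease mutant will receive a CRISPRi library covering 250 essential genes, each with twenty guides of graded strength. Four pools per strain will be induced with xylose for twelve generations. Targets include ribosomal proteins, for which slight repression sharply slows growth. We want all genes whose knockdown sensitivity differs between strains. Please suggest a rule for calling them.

Comments: The rule must summarise twenty guides that won't be equally informative. Whenever a responsive part is combined with a large unresponsive one, the response looks small. Biofilm assays suffer from this when all the stain in a well is dissolved together, because a heavy ring at the air surface can mask increased growth on the bottom.

Your equivalent of the ring is the range over which both strains are already as depleted as they can be. For a ribosomal protein, that may be nearly the entire curve. If the mutant is more sensitive still, only the weakest guides will show it, and the area between curves could label the gene unchanged. Keep area for the gradual responders, and add a weak-end comparison.

1. Fit a sigmoid for each gene and strain, with strength scaled from 0 to 1. Allow a negative midpoint, and retain flat, heavily depleted curves.
2. Compute the area score and the difference in fitted fitness at zero strength.
3. Report the union of the hit lists, controlling false discoveries across both sets of tests.
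4. Check that several weak guides, with counts above the detection limit, support each weak-end hit.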